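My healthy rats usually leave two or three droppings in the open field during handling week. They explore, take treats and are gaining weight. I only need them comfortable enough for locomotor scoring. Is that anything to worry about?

No, two or three droppings in an open field is normal for healthy rats, especially during handling week. Exploring, taking treats and gaining weight are better signs of how comfortable they are, and the count doesn't need to reach zero.

Carry on with a few minutes of handling and arena time each day, at the hour you plan to score, and clean the floor between animals. Give treats afterwards in the home cage so they don't learn to stop and beg. They are ready once they are easy to pick up and move around steadily without prolonged freezing, which it sounds as though yours already do.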